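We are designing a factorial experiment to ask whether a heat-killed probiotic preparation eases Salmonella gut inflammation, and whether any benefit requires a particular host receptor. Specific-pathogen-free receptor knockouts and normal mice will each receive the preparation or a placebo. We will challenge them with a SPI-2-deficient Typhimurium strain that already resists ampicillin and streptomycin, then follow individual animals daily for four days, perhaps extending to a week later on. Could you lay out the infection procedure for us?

Build the procedure around ampicillin pretreatment. After the conventional streptomycin dose, a SPI-2 mutant can reach high numbers while leaving the gut nearly uninflamed on day one, which would give your preparation little to reduce. Ampicillin produces roughly a hundredfold more fecal lipocalin-2 at that point, with more pronounced cecal disease and more stable colonization through day four. The early difference depends on the gut microbiota, probably on which members each drug spares.

First, breed knockouts and controls as littermates, so that colony differences in flora do not pass for receptor effects. Assign mice of each genotype randomly to preparation or placebo.

Next, give every mouse in all four groups 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage. Use your resistant stock for the challenge, as leftover antibiotic might inhibit a sensitive one.

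Twenty-four hours later, collect a pellet for baseline lipocalin-2 and then infect. A gavage of 5 × 10^7 CFU is suitable.

On day one, measure both CFU and lipocalin-2, and repeat the pair daily. In normal mice on placebo, look for about 10^9 CFU/g and a climb from low baseline lipocalin-2 to something like 10,000 ng/g. The working threshold for inflammation is 200 ng/g. Your strain background and facility may shift the size of the response, so read these controls first. If they are colonized without being inflamed, examine the pretreatment before crediting the probiotic or the receptor with anything.

On day four, collect ceca for blinded scoring, and compare the preparation's effect between genotypes.

Before you commit to the week-long version, follow a few placebo mice that far to see whether inflammation lasts. For now, go ahead with four days and identical ampicillin dosing in every group.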